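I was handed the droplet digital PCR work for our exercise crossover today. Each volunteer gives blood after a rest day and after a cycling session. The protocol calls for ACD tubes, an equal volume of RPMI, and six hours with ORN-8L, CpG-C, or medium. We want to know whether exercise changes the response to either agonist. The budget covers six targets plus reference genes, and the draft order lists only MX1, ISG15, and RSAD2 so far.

Those targets would suit isolated mononuclear cells, but I am putting two oligonucleotides into whole blood. With this anticoagulant and timing, I should expect IL-1/NF-κB transcription and little or no interferon. Counting droplets will not recover an induction that never happened, and flat values at both visits could be misread as exercise having no effect.

I will fill the remaining slots with IL1B, IL6, and CCL3 and make them primary. For each trio, I will record normalized fold changes over that visit's medium well and the percentage of genes reaching twofold. If the team wants an interferon arm, I will use R837 or R848, because those small molecules do induce it in this matrix.

I cannot treat this as settled, since the evidence is slim and other groups' results vary. Before recruitment, I will test both oligonucleotides for endotoxin and titrate them in blood and mononuclear cells from the same people. R848 will tell me whether the blood makes interferon, and IFN-α whether it responds. If both work and the oligonucleotides raise interferon genes only in isolated cells, I will suspect the matrix and keep my inflammatory endpoints.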